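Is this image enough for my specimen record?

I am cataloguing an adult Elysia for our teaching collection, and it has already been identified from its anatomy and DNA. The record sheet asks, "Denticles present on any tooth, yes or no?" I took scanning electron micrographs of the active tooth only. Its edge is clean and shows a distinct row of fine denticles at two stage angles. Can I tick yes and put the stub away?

Your active tooth already shows clear denticles, and the sheet asks only whether any tooth has them. Tick yes.

A single tooth becomes a problem when you want to call a radula smooth or describe all its teeth, because Elysia can carry both smooth and denticulate edges in one radula. Those claims need electron microscopy along both limbs. Here, nothing on another tooth could change your answer, since one denticulate tooth shows that the animal produces denticles. Attach the images, note that they show the active tooth, and store the stub.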